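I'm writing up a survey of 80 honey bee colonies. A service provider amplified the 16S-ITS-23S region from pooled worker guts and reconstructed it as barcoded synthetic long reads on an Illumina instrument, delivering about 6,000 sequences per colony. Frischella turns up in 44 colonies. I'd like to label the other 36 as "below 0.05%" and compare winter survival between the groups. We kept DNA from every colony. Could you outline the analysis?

Verify the 36 negatives before forming groups. Your 0.05% assumes that Frischella is recovered as readily as its neighbors. Synthetic long reads still depend on long PCR and taxonomic assignment, and a failure in either can erase a genus at 10% abundance or higher. The 44 positives do not show that strains in other hives would be recovered.

First, request the unfiltered reconstructions and classify them, examining unassigned sequences and related genera. An empty search leaves amplification failure possible.

Most importantly, run ordinary short-amplicon 16S sequencing on the saved DNA with different primers, known positives and extraction blanks. Reclassify any colony with Frischella clearly above the blanks as positive. For the rest, quote that assay's validated detection limit as a share of 16S copies.

Evidence on how widely this dropout occurs is mixed, so also send your provider a known mixture of bee gut isolates and see whether every member returns.

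Until then, report prevalence as at least 55%, omit the ceiling, and postpone the survival comparison.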